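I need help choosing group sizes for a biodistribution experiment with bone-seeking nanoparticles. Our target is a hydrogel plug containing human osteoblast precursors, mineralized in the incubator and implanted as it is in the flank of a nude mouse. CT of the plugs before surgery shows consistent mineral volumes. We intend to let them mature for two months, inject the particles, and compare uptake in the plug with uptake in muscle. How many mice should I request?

Change the injection date before calculating numbers, because your particles may have nothing to bind at two months. Without an osteoinductive factor, precultured mineral in these gels tends to remain visible for three weeks and be resorbed after about five. Extra mice cannot make up for a missing target.

Inject around week 2, confirm mineral by CT just beforehand, and harvest by week 3. If two months is essential, add BMP-2 at implantation. Evidence for this timing is limited, so scan a pilot weekly through week 5, then estimate uptake variability at your chosen date.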